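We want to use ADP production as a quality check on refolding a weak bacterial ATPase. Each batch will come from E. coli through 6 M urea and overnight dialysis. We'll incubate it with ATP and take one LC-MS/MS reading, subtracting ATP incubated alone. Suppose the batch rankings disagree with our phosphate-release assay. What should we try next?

Best answer: Spontaneous ATP breakdown is the obvious suspect, but your subtraction already covers it.

What remains is that a single final amount stands for the work of one process. Other contributions then make that process look busier than it is. Growers who equate manganese lost from a nutrient solution with plant uptake overestimate it for this reason, since much never reaches the plants.

In your tubes, ADP accompanying the protein would be scored as activity, so a poorly refolded batch could pass. Urea and dialysis don't necessarily strip ATP and ADP, which probably originate in the host. The evidence amounts to traces in one protein, so this may or may not explain a disagreement.

To find out, extract some of each batch that has never received ATP, using 80% methanol with labelled standards. Then replace the endpoint with a time course starting at zero, including protein alone. Subtract the protein-only and ATP-only rates of ADP formation from the complete reaction's rate, and rank batches by the corrected rate per monomer.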